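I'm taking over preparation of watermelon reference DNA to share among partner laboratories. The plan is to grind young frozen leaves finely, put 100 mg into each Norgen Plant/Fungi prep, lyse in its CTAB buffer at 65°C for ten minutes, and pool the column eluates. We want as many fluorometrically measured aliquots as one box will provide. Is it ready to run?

We're aiming for maximum output, yet the severity of the first treatment has simply been inherited. Conditions that promote one stage can, in excess, leave material less fit for the next. I remember that peptide fibres forced into a gel with acid can polymerise worse under light than those left in neutral solution, probably because their packing no longer suits the reaction.

In my case, heating is supposed to liberate DNA, but the column then has to retain it. Polysaccharides dissolved along the way may prevent some of that, although this remains a hypothesis. I would finish the box with perhaps two-thirds of the possible aliquots and see nothing amiss.

I'll change the plan, because with this kit young watermelon leaves give more DNA at room temperature than at 65°C. Each powder will get 500 µL Lysis Buffer L, 1 µL RNase A and a 20-second vortex, followed by ten minutes at about 25°C with a few inversions. I'll keep the tubes away from cold surfaces during lysis so that the CTAB stays dissolved, then resume the kit's procedure at the binding buffer step.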